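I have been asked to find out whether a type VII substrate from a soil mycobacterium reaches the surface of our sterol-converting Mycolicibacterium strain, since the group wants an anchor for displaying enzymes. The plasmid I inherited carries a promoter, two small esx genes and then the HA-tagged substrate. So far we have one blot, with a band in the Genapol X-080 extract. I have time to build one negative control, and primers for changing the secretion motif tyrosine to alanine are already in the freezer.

A quick experiment with those primers could make me reject a good anchor. A motif mutant can vanish from the medium yet remain fully extractable, and if I called its band background, I would subtract nearly all my signal.

My one construct should therefore lack both esx genes, which can remove the substrate from both fractions. I will keep the promoter and the substrate's ribosome-binding site, coding region, motif and tag.

For parent and deletion, I need blots of whole cells, supernatant, extract and extracted pellet. I also need a lysis marker and a native surface protein to show that extraction and general export work. The control passes if the cells contain readily detectable substrate while extract and supernatant are empty. I should not expect a buildup inside. If the extract band survives, I will consider chromosomal esx copies, pair-independent export or nonspecific extraction, and request a secretion system mutant.

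The evidence for this choice is thin, so my own blots must validate it. I will also immunostain intact cells before recommending the anchor.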